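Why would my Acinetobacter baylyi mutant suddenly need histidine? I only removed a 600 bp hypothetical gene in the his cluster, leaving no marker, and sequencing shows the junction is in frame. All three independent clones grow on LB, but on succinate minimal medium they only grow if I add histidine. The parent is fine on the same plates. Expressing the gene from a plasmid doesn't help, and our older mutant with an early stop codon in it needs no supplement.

You've most likely removed a piece of DNA that a neighbouring his gene needs for expression, probably a promoter inside the hypothetical gene. An in-frame deletion doesn't protect against that. Your controls fit well: the stop mutant loses the protein but keeps the DNA and grows, while the plasmid restores the protein and doesn't rescue. Three independent clones make a chance mutation elsewhere unlikely.

Check the map first for the other possibility, that the deletion clips the next gene's ribosome binding site or true start codon, or disrupts translational coupling. Starts are sometimes misannotated, so compare the neighbours with their Acinetobacter homologues. If you only sequenced the junction, read through both homology arms too, because a PCR error in a flanking his gene could be shared by all three clones.

The quickest experiment is RT-qPCR of the his genes on either side in the parent, deletion and stop mutant, all grown in succinate with histidine. A downstream drop only in the deletion supports a lost promoter or a destabilised transcript, while normal levels point towards translation or a damaged coding sequence. Then express the downstream his gene or genes from your plasmid, which should restore growth without histidine. To locate the promoter, use 5' RACE or test pieces of the deleted region ahead of a promoterless reporter.

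If you just need a strain lacking the protein, use the stop mutant, provided there's no plausible restart site after the stop. If you need a deletion, remove a smaller in-frame piece near the 5' end and keep the last 200 to 300 bp as a first guess, or delete it all and add a modest constitutive promoter with a good ribosome binding site.

Natural transformation gives you a handy shortcut. Add PCR products carrying different smaller deletions, with about 1 kb flanks, to your auxotroph and plate on succinate without histidine, alongside wild-type DNA and no-DNA controls. Those that restore growth both map the required region and give you the new unmarked mutant.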